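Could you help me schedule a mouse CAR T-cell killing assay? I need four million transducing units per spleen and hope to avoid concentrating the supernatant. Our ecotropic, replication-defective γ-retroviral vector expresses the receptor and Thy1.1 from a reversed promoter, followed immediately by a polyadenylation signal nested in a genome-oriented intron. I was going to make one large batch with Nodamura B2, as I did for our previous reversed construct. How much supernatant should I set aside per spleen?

Drop B2 before fixing that volume. Your new construct terminates the opposing transcript, so the double-stranded RNA that made B2 useful should be gone, and including it may weaken the batch.

This effect is not widely confirmed, so schedule three small paired preparations first, comparing B2 with filler DNA. Titer by Thy1.1 staining at under 20% positive, then divide four million by the titer. At one million units per mL, you would reserve 4 mL per spleen. If titers disappoint, investigate rival splice sites in the backbone before booking mice.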